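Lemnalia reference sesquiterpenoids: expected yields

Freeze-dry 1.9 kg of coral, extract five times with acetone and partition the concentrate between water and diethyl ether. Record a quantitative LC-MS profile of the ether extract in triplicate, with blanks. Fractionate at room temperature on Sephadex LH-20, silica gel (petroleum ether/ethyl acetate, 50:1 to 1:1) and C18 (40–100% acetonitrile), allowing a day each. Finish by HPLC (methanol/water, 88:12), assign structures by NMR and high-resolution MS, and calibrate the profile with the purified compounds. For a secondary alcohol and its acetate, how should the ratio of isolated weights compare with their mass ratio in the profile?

The isolated ratio equals the ratio in the extract multiplied by the relative recovery of the two compounds, provided that neither is converted into the other.

One possible conversion is acetylation of the alcohol by ethyl acetate on silica. Transesterification of a secondary alcohol, however, generally needs a strong acid, a base, an enzyme or heat. A day on ordinary silica at room temperature should give traces at most, whereas shifting a ratio of comparable amounts appreciably would take roughly 10% conversion. Loss of the acetate in neutral aqueous methanol is similarly slow. The profile also precedes any contact with ethyl acetate, and neither acetone nor ether is an acetylating agent, so an acetate peak there supports a natural origin.

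The two compounds may ionise very differently, but calibration with each purified compound corrects for this. Four separations will lose material, although related compounds of similar size should suffer broadly similar losses, with some variation from fraction cutting.

The ratio of isolated weights should therefore approximately match the calibrated mass ratio in the profile, with both absolute yields below the amounts present in the extract.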